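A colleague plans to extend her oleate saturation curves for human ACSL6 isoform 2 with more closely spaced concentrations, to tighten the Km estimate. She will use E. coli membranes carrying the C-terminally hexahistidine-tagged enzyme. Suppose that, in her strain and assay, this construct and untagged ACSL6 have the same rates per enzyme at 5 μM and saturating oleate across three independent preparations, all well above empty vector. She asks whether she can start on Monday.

The plan is sound. A C-terminal tag on this isoform deserves attention when its effect on activity is unknown. In E. coli membranes, the C-terminal S-tag fusion is about tenfold less active at 5 μM oleate than the N-terminal hexahistidine fusion. It remains open whether other C-terminal tags do the same, and findings differ from lab to lab, which is why each group should compare its construct with untagged enzyme.

She already has that comparison. Her fusion matches a clearly active untagged reference at both low and saturating substrate, in the very host and assay she will use. That does not clear other tags or hosts, but it answers the question for her experiment, and recloning would gain her nothing.

She should measure initial rates as usual, keep Triton X-100 below 0.1 mM, subtract the empty-vector rate and normalize to ACSL protein with the same antibody as before. The untagged comparison belongs in her report beside the fitted constants. She should start on Monday with the construct she has.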